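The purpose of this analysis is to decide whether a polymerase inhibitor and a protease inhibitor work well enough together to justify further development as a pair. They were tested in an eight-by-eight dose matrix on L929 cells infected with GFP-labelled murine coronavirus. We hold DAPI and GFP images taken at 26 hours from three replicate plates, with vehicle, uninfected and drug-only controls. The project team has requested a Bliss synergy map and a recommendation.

Synergy estimates inherit any error in the infection score, so that score will be settled first. Syncytia dying late in infection can persist without GFP. Missing them would probably understate infection most at zero and low doses, distorting the single-drug effects on which Bliss predictions rest.

1. We will locate syncytia as tight groups of nuclei using only DAPI. Spacing and size criteria must recover hand-annotated examples and give almost no detections in density-matched uninfected or drug-only wells.
2. We will define infection as the proportion of nuclei within a syncytium or GFP region, counting each nucleus once. Syncytia, GFP area and cell number will also be mapped separately.
3. Fractional inhibition will be (vehicle − treated) / (vehicle − uninfected), using each plate's control means.
4. Bliss excess will be the observed combined inhibition minus (A + B − A × B), where A and B are the single-drug inhibitions.

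Because the size of the bias is unknown, we will also draw a GFP-only map. Synergy appearing only there, or in wells depleted of cells, will not justify advancing the pair.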